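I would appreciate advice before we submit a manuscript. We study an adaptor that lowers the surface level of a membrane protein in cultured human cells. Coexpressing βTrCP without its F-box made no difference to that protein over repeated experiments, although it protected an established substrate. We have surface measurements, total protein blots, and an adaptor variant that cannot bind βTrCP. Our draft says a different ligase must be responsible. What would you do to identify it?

Hold that claim, because you have not excluded βTrCP. Its F-box deletion can leave a dependent target unrescued regardless of dose, even while protecting another substrate. The cause is unsettled and the evidence comes from few settings, so let the following experiments decide.

1. For every treatment and cell line, calculate adaptor activity as the readout without adaptor divided by the readout with it. One means inactive. Matched baselines matter because the construct alone can lower the signal.

2. Apply MLN4924 and, separately, dominant-negative Cullin1. If both rescue, an SCF ligase is implicated, and βTrCP remains eligible.

3. Build the decisive reagent, a CRISPR line lacking both βTrCP1 and βTrCP2. Single knockouts and knockdowns can leave sufficient activity. Verify all alleles by sequencing, subcloning mixed amplicons, because extra copies occur and antibodies can be unreliable. Should early cuts give no viable clones, cut within the WD40 repeats, accepting that some function may survive.

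4. Make a stable add-back line for each paralog. This controls for clonal and off-target effects and reveals preferences, such as HIV-1 Vpu's reliance mainly on βTrCP2 to degrade CD4 and tetherin. A requirement appears as activity sinking toward one and then recovering, sometimes beyond the parental level.

5. Run your variant against wild type throughout. They should converge in the knockout and separate after add-back. If they stay apart, consider whether the mutation disrupts another interaction before blaming the knockout. If both retain activity, suspect an additional mechanism independent of this ligase.

6. Carry one dependent and one insensitive target as controls. Vary your target's abundance, which can change apparent dependence. Keep both surface measurements and blots, since protein saved from degradation may remain nonfunctional.

Search for another ligase if downregulation survives a verified double knockout in which the dependent control recovers. If it instead disappears and returns with add-back, report a genetic requirement. Direct ubiquitination would need separate evidence.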